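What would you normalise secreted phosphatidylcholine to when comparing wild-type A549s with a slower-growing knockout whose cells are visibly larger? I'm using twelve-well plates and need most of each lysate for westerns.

I'd normalise to the phosphatidylcholine (PC) in the same well and report percent secretion, meaning medium PC divided by medium plus cellular PC. This asks what share of its PC each line releases, which largely allows for differences in both cell number and size.

It needn't cost much lysate. Lyse each washed well in about 100 µL, mix thoroughly and take 10 to 20 µL for lipid extraction before the clearing spin, leaving the rest for westerns. That is normally enough for radiolabel counting, LC-MS or a fluorometric PC kit. Detergent can interfere with the last two, so for those, scrape into cold detergent-free buffer with inhibitors, sonicate, take your aliquot, then add concentrated lysis buffer to the remainder.

The other denominators each have a use:

- DNA is my choice if you can't measure cellular PC or want secretion per cell. PicoGreen needs only a few microlitres of uncleared lysate, diluted well, with matching buffer in the standards. Check DNA content by flow cytometry once, since large, slow cells may be polyploid or accumulating in G2.
- Cell or nuclear counts from parallel wells use no lysate and are better if ploidy differs.
- Total protein comes free with your BCA assay, but larger cells contain more, so the knockout could appear to secrete less despite identical output per cell.

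Seed the knockout more densely so that both lines reach similar confluence on the same day. A pilot at 1.25, 1.5 and 2 times the wild-type density should find the right figure. Keep the collection time and volume identical, use serum-free medium because serum contains PC, and spin out floating cells before extraction.

Show cellular PC per cell alongside percent secretion. If the knockout accumulates PC, its percentage can fall while the amount released per cell stays the same, and you'll want to see that.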